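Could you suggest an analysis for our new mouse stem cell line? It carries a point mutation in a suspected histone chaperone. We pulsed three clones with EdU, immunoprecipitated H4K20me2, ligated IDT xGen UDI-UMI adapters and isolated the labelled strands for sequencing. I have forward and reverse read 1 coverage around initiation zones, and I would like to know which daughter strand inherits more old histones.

Score your clones as (R − F)/(R + F), where F and R are forward and reverse read 1 coverage. SCAR-seq libraries with your adapters reportedly read out the nascent strand's complement, so the familiar (F − R)/(F + R) would name the wrong daughter. Make sure your software has not already swapped strands. Positive corrected scores to the right of initiation zones then mean leading-strand bias.

The evidence for this reversal is only a methods note, so prepare and analyse an MCM2-2A control identically. Its H4K20me2 should favour the leading strand. If it favours lagging, your sign is backwards.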